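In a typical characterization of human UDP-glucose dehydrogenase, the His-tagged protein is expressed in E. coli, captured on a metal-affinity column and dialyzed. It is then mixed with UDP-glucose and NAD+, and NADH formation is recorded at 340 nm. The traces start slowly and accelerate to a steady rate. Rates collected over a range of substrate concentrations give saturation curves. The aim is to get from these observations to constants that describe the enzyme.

Wash the column-bound enzyme with 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, and verify that it is nucleotide-free before measuring rates. The reasons follow from the protein's history.

Inside E. coli, most subunits acquire UDP-4-keto-xylose, which mimics UDP-xylose and stabilizes the inactive hexamer. It stays bound through high salt, dialysis and gel filtration. Each assay therefore begins with inhibited enzyme, whose slow activation appears as a lag. Substrate must overcome the inhibition, so apparent Km rises, about twofold for UDP-glucose and far more, though less certainly, for NAD+. Saturating substrate restores nearly full turnover, so specific activity looks normal.

It follows that the remedy belongs in the purification. Using 50 mM Na/K phosphate, pH 7.8, wash cobalt resin to baseline with 300 mM NaCl plus 5 mM imidazole, then 1 M NaCl, then 10% glycerol. Apply the borate until the 260 nm peak passes, guessing initially at 20 column volumes. Glycerol complexes borate and lowers its pH, so exclude it from that buffer. Elute with 300 mM imidazole in phosphate and dialyze.

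Because heat precipitates the protein and releases the nucleotide, the two can be counted separately. Scan an imidazole-free sample at about 7 mg/mL, boil for one minute, cool, centrifuge and scan the supernatant. For a 1 cm path:

Nucleotide (M) = supernatant A262/9,820.

Subunits (M) = (original A280 − supernatant A280)/50,600.

Wash longer unless their ratio approaches zero.

Finally, if the ligand causes the lag, removal should abolish it. Test 100 nM enzyme with 5 mM NAD+ and 400 µM UDP-glucose at pH 7.5 and 25 °C, ideally by stopped flow. Five minutes of preincubation with 1 µM UDP-xylose should bring the lag back. Saturation curves from the stripped enzyme can then be fitted to the Hill equation.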